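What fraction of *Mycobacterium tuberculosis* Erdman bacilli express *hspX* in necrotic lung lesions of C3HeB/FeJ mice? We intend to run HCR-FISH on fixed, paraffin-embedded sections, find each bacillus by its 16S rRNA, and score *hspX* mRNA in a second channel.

Signal requires RNA that probes can reach. Plentiful rRNA glows even with partial access, so heat retrieval alone looks adequate while missing bacilli. Your fraction needs those cells and their scarcer mRNA, and envelope pretreatment reveals both.

Therefore, before retrieval and with RNase inhibitor present, apply amylase/pullulanase, SDS, proteinase K, achromopeptidase, HCl, two mycolate esterases (trehalose dimycolate hydrolase and lysin B), then lysozyme.

Since labs get differing results, first probe a transcript known to be expressed using your usual enzymes. If rRNA appears with little specific mRNA, adopt the whole sequence.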